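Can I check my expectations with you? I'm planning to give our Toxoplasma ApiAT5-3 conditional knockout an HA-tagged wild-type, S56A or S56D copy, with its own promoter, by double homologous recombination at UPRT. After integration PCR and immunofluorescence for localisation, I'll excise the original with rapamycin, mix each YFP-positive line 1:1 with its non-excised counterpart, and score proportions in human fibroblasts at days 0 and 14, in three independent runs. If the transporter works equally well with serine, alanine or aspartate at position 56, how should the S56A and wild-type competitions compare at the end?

The YFP proportion reports how well parasites relying on the added copy grow against counterparts that retain the original as well. Both competitors carry the same UPRT disruption and tagged insert, so those costs cancel within each flask. If the added copy did nothing, the excised parasites would lose their main tyrosine supply and should be largely gone by day 14. Inherited transporter would dilute away within a few divisions and couldn't hide that.

One possible complication is that the excised parasites have one gene copy instead of two, express YFP and have been exposed to rapamycin. Over roughly 40 divisions, even a 1% disadvantage per division would take them from 50% to about 40%. However, those costs apply equally to the wild-type and S56A competitions. Separating the two would require a difference between the lines, such as unequal expression, and using the same promoter at the same locus makes a large one unlikely.

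Tyrosine-rich medium could also conceal a modest transport defect. That limits how firmly you could infer equal transport from equal growth, but it wouldn't create a difference between transporters that really work equally well.

So, on your assumption, the S56A and wild-type competitions should end with about the same YFP-positive proportion, each normalised to its own day 0 value, and so should S56D. They will stay near 50% if the added copy fully complements, or fall by a similar amount if complementation is incomplete or YFP carries a cost. The wild-type competition is therefore your benchmark for S56A, and a shared decline would not implicate position 56.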